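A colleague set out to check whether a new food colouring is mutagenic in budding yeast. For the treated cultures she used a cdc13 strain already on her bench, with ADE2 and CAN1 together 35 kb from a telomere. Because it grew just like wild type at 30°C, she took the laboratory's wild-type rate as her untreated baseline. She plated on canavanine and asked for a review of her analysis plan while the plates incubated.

Sharing a baseline between strains that grow alike is common, but here it could make a harmless colouring look mutagenic. Cdc13 caps telomeres. When it is partly defective, most cells can divide on schedule while a minority carry hypermutable single-stranded DNA reaching over 70 kb inward. Without any treatment, she should anticipate around seven times the wild-type rate at her site, four times at 50 kb, and no excess by about 90 kb. Those estimates derive from a single allele and arm, so she needs her own.

The essential repair is to compare treated and untreated cultures of the same strain, preferably one with normal capping. If she keeps this host, she should proceed as follows.

1. Look for Ddc1 checkpoint foci at 30°C, however healthy the cultures appear.
2. With native CAN1 deleted, place the reporter at several distances, including one past 90 kb, in both mutant and wild type.
3. Inspect the region for inverted repeats, which can fold back and cause rearrangements. Copies of about 300 bp can pair even when 30 kb apart, and close pairs can act at 75% identity.
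4. Maintain the strains at 23°C. Grow at least twelve cultures per strain and treatment at 30°C, using more for effects of twofold or less, and select at 23°C.
5. Use low-adenine selection plates. Where the reporter lies beyond the last essential gene, count white resistant colonies as mutations and red ones as arm losses.
6. Solve μ = f/ln(Nμ) for each rate, with f the mutant frequency and N the final cell count. Compare medians and their 95% confidence intervals.
7. Test for single-strand exposure. Removing REV3 should erase the untreated excess. Ultraviolet light at about 45 J/m² should produce double mutants in the linked reporters specifically in the cdc13 strain, with changes at pyrimidines of the unresected strand.

Only an increase over the matched untreated control can be attributed to the colouring.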